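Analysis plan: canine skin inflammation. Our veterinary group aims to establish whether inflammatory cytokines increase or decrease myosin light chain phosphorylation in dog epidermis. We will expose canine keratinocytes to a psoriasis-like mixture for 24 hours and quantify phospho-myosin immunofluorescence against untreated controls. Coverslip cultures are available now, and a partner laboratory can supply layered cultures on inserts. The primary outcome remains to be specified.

The primary outcome will be background-subtracted mono- and diphosphorylated myosin light chain intensity per field in sections of stratified cultures. In human keratinocytes, psoriasis-like cytokines raise this phosphorylation in monolayers, even on soft gels, but lower it in epidermis reconstructed from the N/TERT line. Junctions break and YAP enters nuclei in both, so neither can substitute. For dog cells, we assume neither agreement nor reversal. We will compare treated and untreated cultures in both formats across several independent preparations, confirm stimulation by increased IL-8, and report the tissue's direction if they disagree.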